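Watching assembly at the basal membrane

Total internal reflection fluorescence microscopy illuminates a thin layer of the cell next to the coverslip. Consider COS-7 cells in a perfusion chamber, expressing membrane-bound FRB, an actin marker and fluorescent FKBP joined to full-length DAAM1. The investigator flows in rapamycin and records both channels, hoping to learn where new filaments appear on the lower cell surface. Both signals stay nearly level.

Sensitive optics cannot reveal recruitment while actin keeps DAAM1 from its anchor. To release it, perfuse 500 nM latrunculin A with 1 µM rapamycin for approximately 15–20 minutes. Inspect the cells each minute, using widefield illumination to see the interior. When actin nodes are present and basal DAAM1 has brightened, exchange the chamber medium three times within three minutes, using warm medium containing rapamycin alone at 1 µM. Record throughout, because rebuilding begins two to three minutes later. A chamber treated likewise without rapamycin shows how much basal actin ordinary recovery produces.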